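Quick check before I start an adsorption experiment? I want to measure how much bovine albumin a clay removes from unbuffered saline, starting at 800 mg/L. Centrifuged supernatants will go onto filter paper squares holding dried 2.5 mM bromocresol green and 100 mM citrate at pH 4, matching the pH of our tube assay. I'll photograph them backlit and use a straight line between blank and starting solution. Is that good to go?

Best answer: You're relying on a reagent to respond the same way dried as it does in a tube. Paper can change which conditions work best, and the number on the buffer bottle isn't necessarily the pH in the spot. Exactly why the optimum shifts isn't known, so it has to be found by calibration.

With your dye, the tube pH tends to give a shallow response on paper, making modest adsorption hard to see. That much citrate can also bend the curve, which a two-point line would conceal, so your calculated uptake could be wrong as well as noisy.

Change to pH 5 and 10 mM citrate, keeping the dye as it is. In weak buffer, that one-unit rise can double or triple the slope, even though pKa reasoning would tell you to stay acidic for a yellow blank. Before using supernatants, run full triplicate curves at pH 4, 5 and 6 together, reading red at 15 minutes, and take the steepest that is linear across your range. Finally, spike some clay-only supernatant to confirm that this buffer strength copes with your samples.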